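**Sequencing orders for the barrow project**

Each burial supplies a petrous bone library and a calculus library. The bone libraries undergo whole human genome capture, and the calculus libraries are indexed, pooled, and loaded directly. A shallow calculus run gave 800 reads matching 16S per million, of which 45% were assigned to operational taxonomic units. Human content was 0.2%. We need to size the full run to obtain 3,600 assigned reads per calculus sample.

1. **Confirm which libraries supply the profiles.** When calculus itself undergoes whole human genome capture, its 16S assignment rate can fall by about half. In this project only the bone is captured, so the calculus pilot rate applies as measured.

2. **Calculate the usable yield.** Multiply 800 by 0.45 to obtain 360 assigned reads per million. Only assigned reads contribute to the profile.

3. **Scale directly to the target.** Dividing 3,600 by 360 gives ten million reads per sample. Add the normal allowance for uneven pooling, and use individual pilot values where libraries differ. Doubling the order would spend money on a loss these libraries have no reason to suffer.

4. **Review library complexity as usual.** Ancient extracts can contain few distinct molecules, which limits the benefit of deeper sequencing.

5. **Keep the pilot's analysis settings.** Changing the database or identity threshold could change the assignment rate. Once the run is processed, confirm the assigned counts and rarefy to a common depth so that samples are compared fairly.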